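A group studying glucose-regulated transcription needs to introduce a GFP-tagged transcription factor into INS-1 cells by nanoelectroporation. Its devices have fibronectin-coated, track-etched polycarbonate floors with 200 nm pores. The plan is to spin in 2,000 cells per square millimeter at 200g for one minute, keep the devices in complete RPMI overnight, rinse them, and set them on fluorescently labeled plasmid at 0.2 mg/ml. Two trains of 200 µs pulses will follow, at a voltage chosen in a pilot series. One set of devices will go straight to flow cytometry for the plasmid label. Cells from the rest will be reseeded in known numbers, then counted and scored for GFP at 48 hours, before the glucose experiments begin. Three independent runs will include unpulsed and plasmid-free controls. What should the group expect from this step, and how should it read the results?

At 2,000 cells per square millimeter, each cell has about 500 µm² available and occupies perhaps 100–150 µm². Crowding should therefore be minor, and a night on fibronectin should give most cells close contact with the floor. Uncovered pores will carry some current, but a pilot at the same density accounts for that.

Plasmid supply is also unlikely to be limiting. For a typical construct, 0.2 mg/ml means about 30 molecules per cubic micrometer, and each cell probably covers tens to hundreds of pores. A supercoiled plasmid is comparable in size to a 200 nm pore but flexible enough to be drawn through. Each pulse might move it a few micrometers, so trains should carry it across a membrane 10–25 µm thick.

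The larger gap lies between acquiring label and expressing protein. Immediate flow cytometry counts DNA stuck to the cell surface along with DNA inside, and the unpulsed control corrects this only partly, because pulsing itself drives DNA against the membrane. Only a small share of internalized plasmid will reach the nucleus, especially as INS-1 cells divide only about once in the 48 hours allowed. Heavy labeling may reduce transcription further. A high labeled fraction with a much lower GFP fraction is therefore plausible, although neither can be predicted closely. Dim nuclear GFP would also be unsurprising for a short-lived transcription factor, and the plasmid-free control provides the threshold for scoring it.

The group should proceed as planned, reading the label as an upper limit on delivery and GFP at 48 hours as the working efficiency. Counts at that time reflect reattachment, survival and growth among the reseeded cells, and do not include cells lost during pulsing or harvest. If the three runs consistently give enough GFP-positive cells, with counts near those of the controls, the glucose experiments can begin.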